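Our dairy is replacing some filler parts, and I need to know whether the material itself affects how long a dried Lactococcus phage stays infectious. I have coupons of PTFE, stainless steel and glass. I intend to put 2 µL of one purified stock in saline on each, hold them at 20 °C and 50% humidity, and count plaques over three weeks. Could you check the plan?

Match infectious units per wetted area first. Your drops will bead on PTFE and spread on glass, and denser deposits stay detectable longer, so PTFE could look protective through geometry alone. Put the same dose and volume over equal marked areas, checking that the liquid neither retracts nor escapes. If it will not stay, photograph the footprints, set each concentration to target density × footprint / drop volume, and report the unequal doses and drying times. Evidence for this effect comes from glass and coated glass, so test it by adding a tenfold lower density on each material.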